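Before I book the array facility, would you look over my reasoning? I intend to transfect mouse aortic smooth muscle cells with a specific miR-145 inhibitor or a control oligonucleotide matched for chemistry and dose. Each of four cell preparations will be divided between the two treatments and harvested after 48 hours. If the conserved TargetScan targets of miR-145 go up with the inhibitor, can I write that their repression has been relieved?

Yes, you can. High target expression misleads when it comes from comparing different genes within one profile. On mouse tissue microarrays, microRNAs whose targets stand above the whole pool of predicted targets are not detectably scarcer than microRNAs whose targets show no shift.

Your design follows the same genes with and without a specific inhibitor. Whatever makes a transcript naturally plentiful is present in both treatments and cancels out, while the matched oligonucleotide accounts for transfection. The ordinary analysis is the right one.

1. Normalize the arrays together and retain the expressed genes.
2. For each gene, subtract the control log signal from the inhibitor log signal within each preparation, then average the four differences.
3. Use a one-sided Wilcoxon rank sum test to ask whether those changes are more positive for miR-145 targets than for genes without a predicted site.
4. Show both cumulative distributions and give the difference between their medians.

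Book the facility, and if the targets rise as a group, report a loss of miR-145 repression.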